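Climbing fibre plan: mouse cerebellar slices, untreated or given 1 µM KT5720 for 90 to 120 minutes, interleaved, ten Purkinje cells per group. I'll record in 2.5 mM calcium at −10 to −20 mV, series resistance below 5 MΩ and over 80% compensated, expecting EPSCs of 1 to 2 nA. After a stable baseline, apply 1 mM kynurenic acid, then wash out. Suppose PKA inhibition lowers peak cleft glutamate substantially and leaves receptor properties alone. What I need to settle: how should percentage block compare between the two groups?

Kynurenic acid is a low-affinity competitive antagonist that unbinds from AMPA receptors quickly enough for glutamate to compete with it during the synaptic transient. A large transient, as produced by multivesicular release at climbing fibres, captures many receptors despite the antagonist. A smaller transient captures fewer. With receptor properties unchanged, fractional block therefore reports cleft glutamate.

Clamp error could distort this, since large currents lose driving force and their block is underestimated. Here residual series resistance is under 1 MΩ, so 1 to 2 nA produces less than 1 to 2 mV of error. Against a driving force of 10 to 20 mV, that should typically shift block by only a few percentage points, in the same direction in both groups. A substantial fall in glutamate should outweigh it.

Calculate block for each cell as 100 × (1 − EPSC in kynurenate/baseline EPSC), with washout confirming recovery, and compare the ten values per group. Percentage block should be greater in KT5720-treated slices than in untreated slices.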